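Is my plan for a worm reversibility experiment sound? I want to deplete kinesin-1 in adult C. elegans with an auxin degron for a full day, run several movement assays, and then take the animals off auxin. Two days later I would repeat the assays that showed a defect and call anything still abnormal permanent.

Most people would retest only what was broken, but that can miss a defect. With kinesin-1, swimming can look fine at removal and then fail while crawling recovers. A full day of auxin can also leave very little protein recovery, so persistence would not show permanence. Shorten the pulse, perhaps to 10 hours. Run every assay and blot the motor at removal and 24 and 48 hours afterwards, alongside age-matched untreated siblings and pulsed TIR1-only animals. Suspect lasting damage if a defect outlives the protein's return, and do not call it permanent while the protein is low.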